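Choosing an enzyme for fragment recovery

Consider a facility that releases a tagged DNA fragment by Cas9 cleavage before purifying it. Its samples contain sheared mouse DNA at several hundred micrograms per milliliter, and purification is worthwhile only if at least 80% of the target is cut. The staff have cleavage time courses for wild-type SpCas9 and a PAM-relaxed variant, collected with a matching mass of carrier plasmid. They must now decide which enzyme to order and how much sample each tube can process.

Such time courses arise as Cas9 samples surrounding DNA on its way to the target. Background DNA can change both how quickly the curve levels off, described by its rate constant, and how high it climbs, its amplitude. Recovery depends heavily on the second.

Mass alone does not predict these changes. Replacing concentrated plasmid with sheared genomic DNA can leave the wild-type fast rate similar while lowering its amplitude to roughly a fifth of the target. A relaxed variant may show no cutting. Capacity calculated from plasmid curves could thus be far too optimistic.

Instead, hold target constant and vary the sheared mouse DNA itself, including zero and doses from 0.01 mg/mL to the working concentration. Add enzyme last and sample from seconds to two hours. Without rescaling to the endpoint, fit Y = A₁(1 − exp(−k₁t)) + A₂(1 − exp(−k₂t)), using one term if sufficient. Select an enzyme and load for which Y reaches 0.8 in the available time. Confirm this on a real sample, since the size of the effect is not established across genomic preparations.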